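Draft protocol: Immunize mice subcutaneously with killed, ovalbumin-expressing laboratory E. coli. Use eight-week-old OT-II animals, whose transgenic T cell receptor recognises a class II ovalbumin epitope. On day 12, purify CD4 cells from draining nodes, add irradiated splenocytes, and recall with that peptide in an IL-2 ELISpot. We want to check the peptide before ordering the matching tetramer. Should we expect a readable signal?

Comments: This primes with a complex particle and reads out a single specificity. In an ordinary repertoire, such priming probably distributes the response across many initially rare clones, so a valid epitope can give almost no spots and be wrongly rejected.

Here there is no rare clone to find. Most CD4 cells in these mice carry the receptor for the test peptide, and even naive ones can make IL-2 on meeting it. Expect a clear signal from good peptide, with crowded wells at high cell numbers.

1. Immunize and harvest as drafted.
2. Plate a dilution series of CD4 cells with a fixed number of splenocytes.
3. Recall with the test peptide, an irrelevant peptide, ConA or medium.
4. Count wells with distinct spots and subtract the medium background.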